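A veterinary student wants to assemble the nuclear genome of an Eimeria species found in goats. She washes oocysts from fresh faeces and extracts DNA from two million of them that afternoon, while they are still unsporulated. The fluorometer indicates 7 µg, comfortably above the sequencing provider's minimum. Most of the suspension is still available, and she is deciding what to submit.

1. Is her yield encouraging?

No. Assuming a genome like E. tenella's, those oocysts hold about 2 × 0.12 = 0.24 µg. Foreign DNA would probably consume nearly every read.

2. What should she change?

She should agitate the remainder in 2% potassium dichromate at about 21°C for five weeks before extracting. Contaminating DNA probably keeps decaying long after sporulation, while organellar DNA should stay minor.

3. Is that timing established for goat parasites?

No. She should measure parasite nuclear copies per nanogram weekly by qPCR and extract when they plateau.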